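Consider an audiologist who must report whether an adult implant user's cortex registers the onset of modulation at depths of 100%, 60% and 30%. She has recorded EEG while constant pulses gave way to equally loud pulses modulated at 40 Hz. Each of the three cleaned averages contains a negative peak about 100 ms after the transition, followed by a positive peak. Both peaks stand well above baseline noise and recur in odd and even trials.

She should score these cortical change responses in the usual way and report that the transition was registered at all three depths. For each average, she measures the amplitude from the negative to the positive peak, notes both latencies, and presents the baseline noise and the overlaid half-averages as support.

This measure misleads when it goes missing. In many implant users it is visible only at full depth, although the auditory system still follows shallower modulation. A growth curve fitted to such mostly empty averages gives a threshold that is too high or cannot be determined. The remedy in those cases is to test the 40-Hz steady-state response, once its phase delay has shown it to be neural.

This listener, however, has a repeatable waveform at every depth in question. There is no missing response to interpret and nothing to extrapolate, so the conventional reading answers the question. The report should stay within that question: it shows that the cortex noticed a change at 30%, without establishing sustained envelope following or a perceptual threshold.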